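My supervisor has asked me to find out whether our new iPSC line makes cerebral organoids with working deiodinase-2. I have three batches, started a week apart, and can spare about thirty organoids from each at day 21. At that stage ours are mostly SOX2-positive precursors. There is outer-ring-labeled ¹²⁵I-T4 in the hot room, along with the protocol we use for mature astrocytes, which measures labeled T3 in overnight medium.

That protocol works because astrocytes export their T3. I can't count on precursors doing so, and an empty trace might make me reject a perfectly good line. Binding to μ-crystallin could keep T3 inside, though that idea hasn't been tested. Their deiodinase-3 could also consume it.

So I need sonicates, with unlabeled T3 to keep deiodinase-3 occupied. As each batch reaches day 21, I'll split it into three pools, rinse them, and sonicate on ice in phosphate-EDTA-sucrose buffer. The protein aliquot comes out before I add 20 mM dithiothreitol.

My first attempt will use 75 µg protein in 200 µL, with 10 nM unlabeled T3, 1.5 nM T4 and 100,000 cpm of tracer cleaned on LH-20 that morning. I'll stop tubes and tissue-free blanks after one, two and three hours at 37°C by adding 400 µL cold methanol, then spin and chromatograph.

Each tube holds 0.3 pmol T4, so capacity is 2 × net T3 count fraction × 0.3 ÷ (0.075 × hours), in pmol/mg/h. I'll use only linear points below 20% consumption, and confirm that 100 nM unlabeled T4 suppresses tracer conversion.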